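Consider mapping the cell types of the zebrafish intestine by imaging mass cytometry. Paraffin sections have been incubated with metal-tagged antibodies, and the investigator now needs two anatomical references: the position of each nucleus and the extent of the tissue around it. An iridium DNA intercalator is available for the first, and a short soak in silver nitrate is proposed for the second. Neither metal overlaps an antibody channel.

Silver should be left off any section stained with iridium. Although the instrument distinguishes the metals, the stains can precipitate together, even at 10 µM silver nitrate. The resulting flakes appear in both channels and may pass for nuclei. Silver still outlines the cells, which makes the preparation look successful, and deleting its channel leaves the false iridium signal behind.

After the antibodies, wash twice in Tris-buffered saline (TBS), apply intercalator for ten minutes, and wash in TBS for five minutes. Dip briefly in doubly distilled water and dry overnight at room temperature.

Obtain the outline from cytoplasmic, membrane and matrix antibodies that work in zebrafish and together cover the gut wall. Rescale each channel as (intensity − low)/(high − low), taking its 0.5th and 99.5th percentiles as low and high. Clip to between zero and one, average the well-stained channels, and segment using this composite with iridium. Confirm that iridium follows an independent nuclear marker such as histone H3.

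The incompatibility is a practical observation of unknown mechanism, and further dilution is not a proven remedy.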